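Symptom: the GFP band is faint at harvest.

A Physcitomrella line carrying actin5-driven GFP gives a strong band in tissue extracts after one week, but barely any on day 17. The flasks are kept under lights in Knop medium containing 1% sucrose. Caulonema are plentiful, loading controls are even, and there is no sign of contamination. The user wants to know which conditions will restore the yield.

Suspect the sucrose first. It can leave early expression intact and then eliminate nearly all product by the third week. Glucose at 1% is a poor substitute, as it also depresses product with little gain in growth.

Restart without sugar. Since the effect is not established for every line, confirm it against the old medium in triplicate through day 17. Add a sugar-free set with 10 µM 1-naphthaleneacetic acid, an auxin that can improve output. Compare GFP per gram × harvested fresh weight. Abundant caulonema prove nothing, because the helpful hormone and the harmful sugar both produce them.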